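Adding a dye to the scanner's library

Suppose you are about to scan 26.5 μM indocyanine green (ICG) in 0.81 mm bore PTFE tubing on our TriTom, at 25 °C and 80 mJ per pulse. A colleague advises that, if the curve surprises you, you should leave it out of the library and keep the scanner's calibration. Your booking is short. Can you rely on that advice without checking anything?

You can count on a ring-shaped image and a spectrum about 20 nm redder than in a cuvette, with more even bands. Clearing the scanner still takes a check.

1. Scan copper sulfate, nickel sulfate and water alongside in identical tubes, because ICG alone cannot expose scanner error.
2. Inspect the cross-sections, since the sulfates' discs make a ring obvious.
3. Multiply each background-subtracted spectrum by copper's cuvette absorbance over copper's signal, to cancel shared variation.
4. Compare each with its cuvette spectrum. If nickel agrees and ICG doesn't, keep the calibration and omit the ICG curve.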